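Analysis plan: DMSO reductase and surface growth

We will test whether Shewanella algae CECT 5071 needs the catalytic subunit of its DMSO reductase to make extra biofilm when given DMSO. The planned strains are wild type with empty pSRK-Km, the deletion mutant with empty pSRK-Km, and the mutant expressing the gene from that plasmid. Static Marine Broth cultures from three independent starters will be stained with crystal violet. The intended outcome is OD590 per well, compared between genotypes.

Strains and rationale. We will add plasmid-free wild type and plasmid-free mutant, making five strains. In this system the empty plasmid raises baseline biofilm enough to hide a roughly twofold, reductase-dependent DMSO response in whole-well totals. The three planned strains could therefore make a required gene look dispensable.

Procedure.

1. Grow all five strains side by side, with and without 35 mM DMSO, as 200 µl static cultures in 96-well strip plates at 30 °C for 24 h. Include medium blanks.
2. Remove the cultures, rinse, stain adherent cells with 0.2% (w/v) crystal violet, and rinse away free dye.
3. Before dissolving anything, inspect and photograph the bottoms, then detach the strips and photograph the walls. By eye, the extra DMSO biofilm lies on the bottom, while plasmid carriers build a heavy ring at the air–liquid interface.
4. Dissolve the dye in 30% (v/v) acetic acid, read OD590 and subtract the blank.
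5. For each strain and starter, divide the mean with DMSO by the mean without it.

Interpretation. The primary comparison is the response of plasmid-free wild type against that of plasmid-free mutant. It reveals the phenotype whatever causes the masking. Photographs will support the description but supply no effect size.

The plasmid-free pair does not repair the complementation comparison, so we will report the plasmid carriers separately. Totals still detect the increase in an overexpressing complemented strain.

We expect the empty-vector totals to look alike, probably because the ring swamps a continuing bottom response. If the bottom difference remains visible, we will first try extracting and quantifying the bottom alone, an untested approach. If it fades too, we will test whether the antibiotic or inducer weakens the response. The conclusion about whether the gene is required will come from the plasmid-free pair.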